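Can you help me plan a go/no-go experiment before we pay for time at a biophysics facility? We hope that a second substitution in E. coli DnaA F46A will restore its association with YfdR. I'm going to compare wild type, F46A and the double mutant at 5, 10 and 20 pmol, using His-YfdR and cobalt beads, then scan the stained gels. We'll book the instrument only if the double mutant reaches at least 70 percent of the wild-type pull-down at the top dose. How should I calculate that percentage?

Use the amounts of DnaA above background, with the same YfdR input throughout:

Percentage = 100 × (double mutant with bait − double mutant without bait) / (wild type with bait − wild type without bait).

Recovered YfdR is deliberately absent from that formula. Its yield climbs as you add wild-type DnaA, whereas a matched dose of F46A gives no lift. Expressing prey per recovered bait would lower your wild-type benchmark relative to a weak binder, making a poor rescue look better. Suppose your double mutant returned half as much net DnaA as wild type and two-thirds as much YfdR. The ratio would read 75 percent, and you would book the facility for a protein that recovered only 50 percent.

Here is the procedure.

1. Set up all three DnaA proteins at all three doses, each with 10 pmol of His-YfdR and the same bead volume.

2. Duplicate those nine tubes without YfdR to obtain a background for every protein and dose. Add one tube containing YfdR and beads only.

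3. Incubate on ice in buffer containing 20 mM imidazole, then wash at 50 mM. Keep wash timing, elution volume and gel loading uniform.

4. Run a standard series of both purified proteins beside the samples. Convert bands to pmol, reloading any that exceed the stain's linear range.

5. Apply the formula at 20 pmol, and plot net DnaA across all doses. F46A marks the level expected with no rescue.

6. Graph YfdR recovery on its own, against the bait-only value.

7. Perform the experiment three times independently and average the percentages.

Neither calculation has been shown to be the better guide to affinity, so leave that number to the facility measurement. Make the booking if the double mutant's net recovery at 20 pmol reaches 70 percent of wild type and clearly exceeds that of F46A.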